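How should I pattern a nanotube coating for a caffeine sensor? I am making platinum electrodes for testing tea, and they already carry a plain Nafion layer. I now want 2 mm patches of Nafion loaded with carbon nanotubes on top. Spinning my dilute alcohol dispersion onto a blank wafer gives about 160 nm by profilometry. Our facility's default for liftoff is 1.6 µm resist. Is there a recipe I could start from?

Start with much deeper openings: 15–20 µm, in something like AZ 4620. That choice matters most, and it applies to a second, nanotube-loaded layer too.

Your default is ten times the dried coating, but you are applying a liquid. At around 0.3% solids by volume, 160 nm represents over 50 µm of it. The likely benefit of high walls is that they surface while the mixture still flows, letting each patch dry alone. Low ones encourage a blanket that can drag patches off.

For the Nafion base, use one part 5% dispersion to five parts isopropanol. Spin the loaded mixture for 3–10 seconds at 750–1000 rpm, then give it 20 minutes at 120 °C in a convection oven.

Work out the stripping solvent, time and agitation on a spare chip, checking that the baked resist clears and your underlayer survives. Look for rims, bridges and missing patches. Remeasure thickness within the patches, as wells can retain extra liquid.

This is one lab's practice for millimetre-scale features, with no established minimum resist height.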